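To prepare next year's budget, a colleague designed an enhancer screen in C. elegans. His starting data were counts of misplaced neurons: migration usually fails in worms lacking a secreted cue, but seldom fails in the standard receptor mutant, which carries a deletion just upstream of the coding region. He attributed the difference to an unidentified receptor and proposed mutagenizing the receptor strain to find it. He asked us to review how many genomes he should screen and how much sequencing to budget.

The size of the screen depends on an untested premise, which is that a second receptor is needed at all. An upstream deletion can leave some transcription, and a small supply of receptor may guide most neurons correctly. The activity he hopes to map could come from the gene he already has.

A leaky starting strain would also change what he recovers. Anything that further weakens the same pathway could appear as an enhancer, mixed in with any parallel components. Screening more genomes would not resolve that ambiguity. We recommend funding the following work first, unless protein absence is already established in this setting.

1. Sequence across the deletion and establish which promoters and coding exons survive. Do not accept a severe phenotype in another tissue as proof of complete loss.

2. Blot synchronized animals at the stage of migration, with wild type and any confirmed null to identify background bands. Work out which isoforms and fragments the antibody can see. A blank whole-worm lane may miss protein confined to a few cells, and total mRNA will not settle the question.

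3. If the status is still uncertain, remove the whole coding region and verify loss of the protein. This is the most important item in the budget, and it costs little beside a screen. A simple CRISPR frameshift is less safe because shorter products may survive.

4. Score the new deletion, the old strain, the cue null and wild type side by side. Count affected animals and measure how far the neurons are displaced. Confirm the positions with a different marker, and use rescue or an independent deletion to rule out background mutations.

5. Release the screening money according to the outcome. If the deletion is as defective as the cue null, the stated reason for the screen disappears, although direct binding and a possible co-receptor remain separate questions. If it is milder, screen in the verified null and plan the scale around the gap that remains.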